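What does a test miss when it is tuned to its easiest target? In fly intestines, the usual reporter of Notch signalling marks cells with high activity. Stem cells, whose activity is low but real, remain at background and appear to have none until a more sensitive reporter is used.

Similarly, the inhibitor PR-957 reveals how much protein-degrading activity comes from one proteasome subunit. A dose just sufficient for the most susceptible proteasomes only partly blocks another type carrying that subunit, so its contribution is undercounted. Both tests mistake less responsive for absent.

**Exercise**

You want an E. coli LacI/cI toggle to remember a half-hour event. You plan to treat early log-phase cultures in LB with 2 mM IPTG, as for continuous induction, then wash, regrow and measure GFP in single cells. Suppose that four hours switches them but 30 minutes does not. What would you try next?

**Solution**

The input was set under the most favourable circumstances, and tougher cases may never reach threshold with it. Continuous induction corresponds to the susceptible proteasome or bright gut cell, and the pulse to the overlooked one. Declaring the circuit too slow could discard a working recorder.

Minimum pulse length depends on concentration. Here, fivefold more IPTG can bring it down to about 30 minutes, probably by inactivating the repressor more promptly. Try 2, 5, 10 and 20 mM, each for 15, 30, 60 and 240 minutes, since merely doubling the dose may achieve nothing. Confirm normal growth, wash twice, and score after several doublings, without expecting every cell to switch.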